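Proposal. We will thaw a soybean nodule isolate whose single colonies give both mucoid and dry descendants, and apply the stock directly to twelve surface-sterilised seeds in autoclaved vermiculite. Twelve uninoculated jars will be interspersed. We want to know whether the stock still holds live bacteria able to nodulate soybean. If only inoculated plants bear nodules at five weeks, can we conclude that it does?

Review. Stray greenhouse rhizobia are the obvious objection, but bare roots in the interspersed jars would answer it.

I paused longer over one apparent individual yielding two kinds of offspring. Things that travel together get recorded as one, and each is credited with the other's abilities. Two bacteria can persist through streaking and even share a nodule, so this stock could include a passenger that cannot nodulate.

That misleads only when a result is assigned to a particular strain, and your claim concerns the contents of a tube. Whether it holds one organism or two, the nodules would show that something in it is alive and nodulates. Inoculate as proposed, score at five weeks, and draw that conclusion.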